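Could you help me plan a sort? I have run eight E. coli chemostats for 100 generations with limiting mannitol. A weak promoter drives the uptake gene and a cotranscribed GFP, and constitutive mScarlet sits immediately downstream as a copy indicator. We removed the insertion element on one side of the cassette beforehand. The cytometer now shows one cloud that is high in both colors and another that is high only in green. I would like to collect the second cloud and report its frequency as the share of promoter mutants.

Measure copies of the uptake gene in sorted clones before you give that gate a genotype. Your chemostats reward mannitol uptake, and red fluorescence earns the cell nothing. A duplication that ends before mScarlet is therefore favored too, and it lands in your green-only cloud. Removing the insertion element closed the easiest route, but duplications also form without repeats and can outnumber the few useful substitutions. Once present, they expand readily by recombination between the copies.

1. Sort single cells from both clouds in each vessel, along with some that resemble the founder. Freeze stocks and extract DNA with minimal unselected growth, since extra copies are quickly lost.
2. Run qPCR on the uptake gene and a distant single-copy locus, checking that both efficiencies are near 100%. Calculate ΔCt as uptake Ct minus reference Ct. Copy number is 2^(−ΔΔCt), where ΔΔCt is the clone's ΔCt minus the founder's. Several founder preparations will show how widely single-copy values scatter.
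3. Sequence the promoter from those same clones.
4. Measure green fluorescence in a nonselective medium after only brief growth. Subtract background, calculate the fold increase over the founder, and divide by copy number. Extra copies with a quotient near one indicate amplification alone. A much larger quotient suggests a mutation as well.
5. Keep clones with one copy and an unchanged promoter unassigned while you search further upstream and for trans-acting changes.
6. Rebuild candidate promoter mutations in the founder, and sequence duplication junctions to establish where the amplified segments end.

For each vessel, multiply the gate's frequency by the fraction of its clones with confirmed promoter mutations. Do likewise for the other gates and add the contributions, since amplified cells can carry mutations too. The green-only cloud could prove to be mostly either type, because the balance depends on your promoter and how much uptake the cells need.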